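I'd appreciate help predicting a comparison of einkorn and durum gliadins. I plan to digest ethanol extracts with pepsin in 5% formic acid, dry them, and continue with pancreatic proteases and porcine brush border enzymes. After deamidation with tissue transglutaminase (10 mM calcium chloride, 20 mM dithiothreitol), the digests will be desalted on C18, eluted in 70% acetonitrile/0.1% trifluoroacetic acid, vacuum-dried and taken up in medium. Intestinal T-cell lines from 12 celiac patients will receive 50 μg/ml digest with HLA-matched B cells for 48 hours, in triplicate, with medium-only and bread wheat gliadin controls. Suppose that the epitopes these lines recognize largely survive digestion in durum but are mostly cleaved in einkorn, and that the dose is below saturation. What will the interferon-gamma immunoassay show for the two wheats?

I start from what the T cells need, which is a peptide long enough to span a nine-residue binding core, deamidated at the right positions and presented by the matching HLA molecule. On the stated assumption, durum supplies plenty of these, while einkorn supplies mostly fragments too short to be recognized. Transglutaminase cannot restore a cleaved core, and the B cells can load surviving peptides directly. Because the dose is below saturation, a difference in intact epitopes should carry through to cytokine output.

I do wonder whether toxicity could lower interferon-gamma and pass for reduced immunogenicity. Formic acid, dithiothreitol, acetonitrile and trifluoroacetic acid could all harm cells at sufficient concentrations. However, the first drying removes most of the formic acid, the C18 wash removes the calcium salt and most of the dithiothreitol, and vacuum drying removes the solvent and free trifluoroacetic acid. Some trifluoroacetate remains as a counterion, but at 50 μg/ml peptide I would roughly estimate no more than about 0.1 mM, which is unlikely to matter in buffered medium over 48 hours.

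Could the peptides themselves be toxic? This is an ordinary dose for gliadin T-cell assays. To create a false difference, einkorn would have to impair the cells substantially more than durum after identical processing, and I see no reason to expect that. A strong response to similarly prepared bread wheat gliadin would also argue against any shared toxic residue.

I therefore expect clearly less interferon-gamma with einkorn than with durum in most of the responsive lines. Durum should be well above medium alone and may approach bread wheat, while einkorn should be near background or modestly above it, depending on which epitopes each line recognizes. That would show reduced stimulation of these lines after digestion, although it would not establish that einkorn is safe for people with celiac disease.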